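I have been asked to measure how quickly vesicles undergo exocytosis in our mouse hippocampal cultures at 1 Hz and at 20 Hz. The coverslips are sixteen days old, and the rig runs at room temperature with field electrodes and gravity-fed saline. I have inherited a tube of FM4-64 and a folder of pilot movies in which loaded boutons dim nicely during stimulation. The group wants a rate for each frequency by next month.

What must be true for dimming to count fusions? The dye has to escape before the membrane comes back in. FM4-64 comes off slowly, and our saline only sweeps away what has already dissolved. Roughly, k(observed) = f × k(true), with f the fraction lost per fusion. If f is a half, I would report half the real rate.

I therefore need a β-cyclodextrin scavenger. After loading, I will wash with 1 mM Captisol, although Advasep-7 would also do. Crucially, it stays in the flowing saline, with glutamate receptor blockers, throughout baseline and every train. The wash alone cannot touch dye that is still inside vesicles.

I will record three baseline minutes and discard runs losing over about 1.5% per minute. Applying that cutoff bouton by bouton would preferentially remove dim ones. Each run will end with 100 seconds at 20 Hz, after which I will subtract the leftover fluorescence and normalize to baseline.

For k, I will divide each window's rate of loss by its starting fluorescence, using 20-second windows at 20 Hz and 90-second windows at 1 Hz. Only a steady k justifies a single exponential. At 20 Hz I expect a time constant near 30 seconds, mostly reflecting reserve recruitment, since the readily releasable pool empties within seconds. At 1 Hz, k should fall three- to fourfold over 25 minutes as easily mobilized vesicles empty first, so I will report each window.

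Other labs have had mixed results, so I need my own check. I will run FM4-64 with and without scavenger, plus FM2-10 with it. FM2-10 dissociates about thirty times faster, and if it still destains faster, clearance needs improving. I will also confirm that a brief train, measured between the surrounding rests, gives about the same fractional loss per stimulated second as the start of a long train.

The pilot movies lacked scavenger, so I cannot pool them with these runs.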